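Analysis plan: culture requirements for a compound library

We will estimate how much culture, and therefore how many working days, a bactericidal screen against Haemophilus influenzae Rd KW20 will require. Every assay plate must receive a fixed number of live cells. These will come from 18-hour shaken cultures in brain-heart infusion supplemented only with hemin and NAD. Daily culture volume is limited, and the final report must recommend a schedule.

A quick estimate based on ordinary near-neutral broth would call for about four times the necessary culture. Under these conditions, a pH 7.5 start provides only around a quarter of the live cells that a pH 9.0 start does. Estimating from optical density would add another error by including dead cells.

We will therefore set the broth to pH 9.0 with NaOH, filter-sterilize it, and supplement it at inoculation. Dilution plating at 18 hours will give the yield C, in CFU/ml. With daily volume V in ml and N live cells needed per assay plate, the supply supports C × V / N plates per day. Dividing the total number of plates by that figure gives the minimum number of days.

The report may state that the alkaline start increases viable yield in this system and that neutralization of acidic waste is the leading explanation. It should not present that cause as established or extend the fourfold figure to other isolates or harvest times. Provided the assay controls are unaffected, we will base the schedule on pH 9.0 cultures.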